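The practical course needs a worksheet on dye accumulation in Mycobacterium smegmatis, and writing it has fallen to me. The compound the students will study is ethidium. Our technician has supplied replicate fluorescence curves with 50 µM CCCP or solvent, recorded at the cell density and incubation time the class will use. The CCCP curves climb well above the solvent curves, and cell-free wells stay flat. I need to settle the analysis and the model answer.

The standard approach is to confirm that CCCP raises ethidium and then try it on the compound of interest. Its weakness lies in carrying that validation over to another molecule, often in denser cells for longer. A drug can then show no response, and proton-driven pumps get dismissed without good reason. That would call for transporter knockdowns in live and fixed cells.

Here nothing is being carried over. Ethidium is itself the compound of interest, the conditions are those of the class, and the response is positive. I can use the ordinary CCCP comparison.

I will have the students subtract the matching cell-free blanks, normalize to optical density, and plot fluorescence against time. They will then divide the CCCP signal by the solvent signal at one preselected time and report the spread across replicates.

My model answer will say that disrupting the proton gradient increases ethidium accumulation, consistent with energy-dependent efflux. It will not name a transporter, since these curves cannot identify one and the exercise does not ask for it.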